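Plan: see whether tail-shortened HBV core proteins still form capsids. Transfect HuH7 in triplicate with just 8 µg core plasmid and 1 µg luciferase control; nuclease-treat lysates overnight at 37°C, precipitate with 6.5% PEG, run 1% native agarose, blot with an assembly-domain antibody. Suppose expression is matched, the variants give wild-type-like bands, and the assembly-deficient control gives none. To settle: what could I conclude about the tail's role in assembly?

I first want to know whether those bands represent particles made by the variants themselves. With only core and luciferase plasmids going into HuH7, there is no full-length core from a helper construct to rescue them. The antibody recognises the domain they all retain, and the blank assembly-deficient lane argues that unassembled protein does not produce the band.

Could the capsids have formed after lysis? Warmth and crowding favour core assembly, so the overnight incubation and PEG give me pause, and the negative control would not reveal this. But assembly of tailless dimers needs roughly micromolar concentrations at ordinary salt, and lysis probably dilutes them well below that. PEG at 6.5% mainly collects large particles. For this to mislead me, protein that failed to assemble in the cell would have to reach wild-type yields in a much more dilute extract, which seems unlikely.

I also wonder whether similar migration is enough, given that I am removing positive charge. The tail is largely inside the shell, while mobility depends mainly on size and outer surface charge, so comigration is what I would expect of capsids. Irregular aggregates would more likely smear or stay in the well.

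I would conclude that the deleted tail residues are not required for capsid formation in HuH7 at this expression level, and that no other viral protein is needed. That fits the N-terminal domain being sufficient to build the shell. I would limit the claim to the truncations tested, and leave assembly kinetics, pregenomic RNA packaging and reverse transcription open, since this blot does not measure them.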